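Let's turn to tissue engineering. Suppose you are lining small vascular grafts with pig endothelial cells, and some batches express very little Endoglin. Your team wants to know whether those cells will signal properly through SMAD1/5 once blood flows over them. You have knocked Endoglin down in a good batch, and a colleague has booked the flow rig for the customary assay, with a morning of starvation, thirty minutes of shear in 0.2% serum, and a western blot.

Keep the cells in 20% serum and skip the starvation. That becomes your main experiment, because a graft will be bathed in blood, and blood carries the BMP9 and BMP10 that drive this signal.

Do the multiplication with me. Undiluted serum has roughly 0.5 to 15 nanograms of BMP9 per milliliter. At 0.2%, you have 1 to 30 picograms per milliliter, and ALK1 needs about 50 for half its maximal response. At 20%, you have 100 to 3,000. Your colleague's assay creates a shortage in which a ligand-catching helper can look essential.

With human vein cells, you should expect knockdown to blunt the thirty-minute signal in low serum and make no detectable difference in rich medium. After a day in rich medium, it pushes the signal above control. So you need a late sample too. The evidence is modest and unconfirmed in vessels, and you must find out whether pig cells agree.

Start with confluent control and knockdown monolayers in complete medium, and give your static slides that same medium. Spike in some BMP9 beforehand to see whether your serum lot leaves room for more signal. Then shear at 1 and 30 dynes per square centimeter. For long runs at 30, ease up through an hour at 2.5, then half an hour each at 5, 10 and 20. Lyse one set at thirty minutes and another at twenty-four hours. Blot for pSMAD1/5 and back it up with ID3 and EDN1 transcripts. In adapted high-shear controls, look for alignment, with higher KLF2 and lower pSMAD1/5 than at low shear.

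Duplicate the long runs with medium preincubated for half an hour with ALK1-Fc at 50 nanograms per milliliter. Trapping the ligands should erase any excess. Finally, starve spare slides for four hours without serum or supplement, and run your colleague's assay with and without BMP9 added back.

Always compare knockdown with control under identical conditions. Only a deficit that survives rich medium argues that your graft cells need Endoglin to produce this signal.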